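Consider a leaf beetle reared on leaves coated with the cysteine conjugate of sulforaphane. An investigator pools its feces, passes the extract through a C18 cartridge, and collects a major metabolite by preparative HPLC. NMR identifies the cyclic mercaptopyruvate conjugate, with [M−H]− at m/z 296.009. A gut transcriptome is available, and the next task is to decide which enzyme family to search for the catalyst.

This product can arise during purification, spontaneously, from a 4-amino analogue that still holds the cysteine nitrogen. Isolating it therefore does not establish transamination. First examine fresh crude extract by reversed-phase LC-MS for an earlier peak at m/z 295.025, and check whether cleanup depletes it. Then feed conjugate made with [¹³C₃,¹⁵N]cysteine. A four-dalton gain in that peak shows nitrogen retention and favors enzymes that oxidize amino groups. Choose aminotransferases if fresh samples and short incubations lack the analogue and turnover requires a keto acid. The evidence covers one beetle species, and both routes could coexist.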